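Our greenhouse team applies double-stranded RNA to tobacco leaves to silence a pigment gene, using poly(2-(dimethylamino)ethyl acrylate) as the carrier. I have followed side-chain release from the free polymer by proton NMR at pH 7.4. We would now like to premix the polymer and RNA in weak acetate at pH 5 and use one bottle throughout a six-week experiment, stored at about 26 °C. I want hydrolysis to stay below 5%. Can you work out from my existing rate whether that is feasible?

Mix fresh for each application until you have measured the early and late rates in the pH 5 premix itself. Converting your rate at tenfold per pH unit would suggest a 250-fold gain, but the free polymer gains only roughly sevenfold in its fast first day and twentyfold thereafter. At 22 °C, that means a 5% allowance lasts days. Bound RNA and your warmer storage could change those figures, so they cannot set your date.

First make sure the pH holds, because the polymer can overpower weak acetate. Phosphate or citrate–phosphate may do better, but check it with a meter throughout.

Then keep the premix at 26 °C and record spectra on mixing, several times that day, and daily for at least a week. Quantify released dimethylaminoethanol against an internal standard, since complexed polymer gives broad signals. For released fraction x, plot −ln(1 − x) against time and fit slopes k1 and k2 on either side of the breakpoint t1.

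Your budget B is 0.051 minus the plot's starting value. The hold time is B/k1 if B ≤ k1·t1, or else t1 + (B − k1·t1)/k2. Use upper confidence bounds on the rates, and verify with a separately aged batch.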